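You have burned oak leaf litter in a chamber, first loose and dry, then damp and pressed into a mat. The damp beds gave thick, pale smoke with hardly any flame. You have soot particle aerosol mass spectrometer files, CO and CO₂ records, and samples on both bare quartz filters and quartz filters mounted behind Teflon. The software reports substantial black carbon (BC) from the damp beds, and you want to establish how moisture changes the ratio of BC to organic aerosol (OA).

**Fix.** Remove C₅⁺ and every larger cluster from the BC ion list, leaving C₁⁺, C₂⁺, C₃⁺ and C₄⁺ (m/z 12, 24, 36 and 48). Use this list for dry and damp beds alike.

**Likely cause.** The laser appears to char organic material in smoldering smoke, and the instrument then detects that char. The heavier clusters can reach nine tenths of the total, making BC about ten times too high.

**What will not help.** Trimming the list to C₁⁺–C₅⁺ keeps the worst offender, C₅⁺. Subtracting laser-off spectra fails because the excess arises only with the laser on. Refitting fails because these really are carbon ions.

**Reprocessing.**

1. Keep high-resolution fits out to C₂₅⁺ for diagnosis, with separate peaks for C₅⁺ and C₂H₄O₂⁺ at m/z 60.
2. Set C₁⁺ to C₃⁺ times your calibrant's C₁⁺/C₃⁺ ratio to exclude organic interference.
3. Rederive BC's relative ionization efficiency (RIE) for the shortened list.
4. Using nitrate-equivalent signals and collection efficiency CE, recalculate BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE).
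5. Form BC/OA from matching laser-on periods. OA can read roughly a third higher with the laser on, so a laser-off denominator exaggerates the ratio.

**Confirmation.** Graph Σ(C₅–C₂₅)/Σ(C₁–C₂₅) against modified combustion efficiency. Suspect this fault where the fraction nears 0.9 and C₅⁺ stands out, typically at efficiencies around 0.8. Next, obtain thermal-optical elemental and organic carbon (EC and OC) across your moisture range, subtracting the backup quartz OC to allow for adsorbed vapor. Calculate EC/(1.8 × OC), using your own OA/OC instead of 1.8 if known. The shortened list should track this throughout, whereas the complete sum should match only for flaming beds.

**Cautions.** This fix has had little testing across instruments, so do the confirmation. It supports the ratio, not absolute BC. Fullerene-rich samples need separate validation because their large clusters can be genuine.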